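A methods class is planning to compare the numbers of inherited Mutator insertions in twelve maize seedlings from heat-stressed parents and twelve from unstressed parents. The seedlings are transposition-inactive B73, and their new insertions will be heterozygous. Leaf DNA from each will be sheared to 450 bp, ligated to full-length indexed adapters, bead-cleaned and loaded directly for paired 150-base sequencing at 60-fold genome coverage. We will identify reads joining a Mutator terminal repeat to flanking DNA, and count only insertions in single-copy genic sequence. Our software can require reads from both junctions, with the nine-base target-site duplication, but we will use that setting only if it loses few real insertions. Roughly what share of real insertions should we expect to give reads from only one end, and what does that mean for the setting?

I'll begin with chance alone. A heterozygous insertion gets half of the 60-fold coverage, so 30-fold. If I need 20 bases on each side of a junction, about 110 of a read's 150 positions are useful, giving 30 × 110/150 = 22 reads per junction. The Poisson chance of missing either end is about 2 × e^(−22), or less than one in a billion. Even at a third of that depth, it is 2 × e^(−7.3), roughly 0.1 percent.

Could something systematically hide one end? Library PCR could disfavour a GC-rich flank, but this library has no PCR, and shearing avoids dependence on restriction sites. The two terminal repeats could pair into a hairpin, but Mutator elements are generally well over a kilobase long, so a 450 bp fragment won't contain both. Repetitive flanks would defeat mapping, but I'm counting only single-copy genic sequence, in the reference background.

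Might real insertions be too rare within a leaf to show both ends? Somatic ones could be, but these seedlings are transposition-inactive, and I want inherited events anyway. A truncated terminus or a deletion beside the insertion could remove a junction or its duplication. I can't exclude those, but normal Mutator insertion preserves both ends and duplicates nine bases, so I'd expect them to be uncommon.

What else would look like a one-ended insertion? A ligation chimera or a mismapped read from a resident element would, and neither is likely to produce a matching second junction with the right duplication. At this depth, a lone junction is therefore suspect.

I expect close to none of the real insertions to be one-ended, perhaps a percent or two allowing for odd structures. That allowance is a judgement, but I'm confident the loss will be small, and I would require both junctions with the nine-base duplication.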